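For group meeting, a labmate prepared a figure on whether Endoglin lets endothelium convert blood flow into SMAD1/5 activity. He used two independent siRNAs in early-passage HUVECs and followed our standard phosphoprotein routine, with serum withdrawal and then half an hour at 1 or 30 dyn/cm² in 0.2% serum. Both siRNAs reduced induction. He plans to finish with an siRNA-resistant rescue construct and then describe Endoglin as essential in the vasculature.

A rescue would establish specificity, but it would leave open whether Endoglin matters when ligand is abundant. His medium holds at most about 30 pg/mL BMP9, whereas ALK1 needs around 50 pg/mL for half-maximal activity and blood carries at least ten times that.

His priority should be to repeat the comparison in cells that never leave their 20% serum growth medium, with matching static slides. He needs one harvest at half an hour and another at 24 hours. To reach 30 dyn/cm² for the long run, he should hold 2.5 for an hour, then 5, 10 and 20 for 30 minutes apiece.

He should expect the early reduction to disappear, and the flow-adapted knockdowns to carry more pSMAD1/5 than controls at both shears. Changing the medium alone would therefore miss the reversal. Unless signaling remains impaired in high serum, "essential" has to go.

Serum contains much besides BMP9, so he can test the explanation by adding BMP9 to his original medium. The support for this pattern is modest and limited to cultured cells, and his claims about the vasculature should reflect that.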